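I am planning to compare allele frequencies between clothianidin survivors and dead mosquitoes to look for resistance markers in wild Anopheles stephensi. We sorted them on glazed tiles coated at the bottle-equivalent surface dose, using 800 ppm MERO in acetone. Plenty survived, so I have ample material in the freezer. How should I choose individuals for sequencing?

Repeat the sorting before paying for sequencing, because your survivors may well be susceptible. Bottle equivalence holds approximately for plain acetone coatings, whereas insecticides needing MERO can be one to two orders of magnitude weaker on tiles, sometimes 200-fold. Clothianidin on tiles depends heavily on MERO concentration, so fix that first, near 2000 ppm if adjuvant-only controls survive. Titrate a susceptible colony fivefold from 500 to around 0.006 mg/m², then sort fresh field mosquitoes at twice its 99.9% lethal concentration. That threshold is unvalidated, so confirm resistance in standard bottles before selecting samples.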